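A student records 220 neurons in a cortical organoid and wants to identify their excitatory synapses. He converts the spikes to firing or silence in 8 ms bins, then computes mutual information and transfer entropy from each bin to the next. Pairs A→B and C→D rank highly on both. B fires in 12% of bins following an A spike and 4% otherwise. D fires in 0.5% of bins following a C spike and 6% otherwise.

Question 1. Which pair is the better candidate, and why do both score well?

A→B is better, because A's spikes predict extra firing. C's predict silence, which both measures also count as information. Such anticorrelated pairs can be common even among excitatory neurons and are mostly unconnected. They do not prove inhibition.

Question 2. What should he do across the whole dataset?

He should count the four source-then-target outcomes and evaluate n11·n00 − n10·n01, where n10, for example, counts a source spike followed by target silence. After checking how much of the upper tail falls below zero, he should keep only pairs above zero. Clearing a heavily contaminated tail lets him lower the threshold and find several times as many connections with equal reliability, typically a greater benefit than background removal brings.

Question 3. Could C nevertheless excite D?

Yes, if its effect arrives outside the chosen lag. Given precise timing and unequal delays, he should first examine many lags using approximately 1 ms bins, taking each sign where cross-correlation peaks. That addition is untested with signed information scores, so he needs simulations with known synapses to confirm it helps.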